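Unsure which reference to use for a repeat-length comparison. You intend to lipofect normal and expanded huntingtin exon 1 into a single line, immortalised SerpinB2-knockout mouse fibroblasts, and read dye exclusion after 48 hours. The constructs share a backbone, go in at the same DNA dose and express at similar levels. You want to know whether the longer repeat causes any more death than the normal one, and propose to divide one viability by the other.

A control construct makes a misleading denominator when you compare lines and it harms only some of them. Normal huntingtin does lower viability in SerpinB2-knockout fibroblasts while sparing wild-type cells. A comparison of those genotypes therefore needs each line's reagent-only wells as its baseline, or the toxicity common to both constructs disappears.

Your question stays within one line and concerns only what the longer repeat adds. With dose and expression matched, both constructs bear the same costs of delivery and expression, and those are exactly what you want to cancel. The normal construct is the right reference even though it harms these cells.

Harvest detached cells along with attached ones, and analyse both sets of wells identically. Within each independent experiment, divide viability with expanded huntingtin by viability with normal huntingtin. A value reliably below one means that the expansion adds toxicity, while a value near one means that you have detected no added toxicity. Go ahead with the ratio you proposed, and report it with its confidence interval.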